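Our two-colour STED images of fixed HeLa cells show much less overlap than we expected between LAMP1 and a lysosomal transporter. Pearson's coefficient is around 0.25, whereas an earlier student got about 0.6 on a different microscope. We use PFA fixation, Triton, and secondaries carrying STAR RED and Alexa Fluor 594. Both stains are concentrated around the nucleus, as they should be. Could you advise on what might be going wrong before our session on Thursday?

Quite possibly nothing is wrong. Pearson's coefficient falls as resolution improves, because STED separates proteins and antibody clusters that blur together on the same lysosome. The earlier 0.6 isn't comparable unless resolution and analysis matched.

Before Thursday, blur your existing images to about 250 nm resolution and reanalyse them, using the student's masking and background subtraction if possible. If r approaches 0.6, resolution and noise explain the gap. In that case, report the fraction of LAMP1 rings carrying transporter, using well-separated peripheral lysosomes.

If it stays low, I would suspect the Triton, which can extract lysosomal membrane proteins and leave broken rings. Prepare a parallel coverslip with 4% PFA for 15 minutes, then use 0.05 to 0.1% saponin throughout blocking and antibody incubations. If many transporter spots still lack LAMP1, check the antibody on knockdown cells, since Golgi or endosomal staining also looks perinuclear.

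Also bring a coverslip with LAMP1 detected by both secondaries, which shows the best r you can realistically expect. If that scores poorly too, look for low counts, which need more line accumulations, or a consistent shift between colours, which needs a bead alignment check. Your dyes are a good pair for 775 nm depletion.

On Thursday, take a confocal image before each STED image so you can compare the two directly.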